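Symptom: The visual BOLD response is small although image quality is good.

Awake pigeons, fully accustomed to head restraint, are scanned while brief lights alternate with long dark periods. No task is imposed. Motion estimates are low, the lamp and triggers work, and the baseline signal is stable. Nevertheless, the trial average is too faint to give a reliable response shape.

Reporting this average would probably understate the response, because habituated pigeons doze with their eyes shut. With ethical approval, withhold water overnight, then offer about 0.2 ml at the beak during every light, unconditionally. Restore water afterward. Drinking scarcely moves a rigidly fixed head if the lower jaw is free. Manage reward activity by recording jaw movements and analyzing the entopallium, a primary visual area. The benefit is unquantified, so check that drinking and responses persist across runs. Label the result light plus water; separating them requires trials of each alone, with eye monitoring.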